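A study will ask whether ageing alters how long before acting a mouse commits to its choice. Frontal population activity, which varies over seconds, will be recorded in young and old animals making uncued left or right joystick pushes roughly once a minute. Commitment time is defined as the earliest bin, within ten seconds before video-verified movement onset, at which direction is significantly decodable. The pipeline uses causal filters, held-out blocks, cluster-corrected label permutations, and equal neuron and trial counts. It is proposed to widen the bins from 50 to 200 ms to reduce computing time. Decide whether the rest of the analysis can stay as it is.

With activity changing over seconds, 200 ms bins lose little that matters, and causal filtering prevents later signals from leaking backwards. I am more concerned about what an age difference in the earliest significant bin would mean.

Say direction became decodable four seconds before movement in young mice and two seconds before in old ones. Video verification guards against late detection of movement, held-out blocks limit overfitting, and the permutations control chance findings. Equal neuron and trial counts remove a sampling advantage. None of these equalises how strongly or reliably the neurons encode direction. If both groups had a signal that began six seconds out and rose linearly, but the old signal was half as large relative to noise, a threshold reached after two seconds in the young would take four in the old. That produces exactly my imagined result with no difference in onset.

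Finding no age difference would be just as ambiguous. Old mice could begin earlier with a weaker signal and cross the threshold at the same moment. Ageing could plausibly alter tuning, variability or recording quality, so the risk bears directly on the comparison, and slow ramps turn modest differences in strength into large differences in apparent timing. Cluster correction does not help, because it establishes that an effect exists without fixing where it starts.

But need anything start at all? Suppose activity drifts between favouring left and favouring right, and the mouse decides only at the last moment, taking whichever side is then favoured. Because the drift takes seconds, the state at the push resembles the state somewhat earlier. Looking backwards from pushes, I would see a ramp, and slower drift in old mice would lengthen it with no change in commitment. Every leftward lean that faded during the rest of the minute would go uncounted. Permutations and held-out blocks would pass this result, since the selected epochs really do differ, and fitting an onset would inherit the same problem. This may not be what the mice do, but the plan cannot exclude it.

Widen the bins to 200 ms, but replace the main analysis. Take past-only windows at regular times throughout the waits, and label each left, right or no push within horizons of, say, one, two, five and ten seconds. Test on held-out blocks at natural class frequencies, scoring direction and timing separately. Compare the ages on that forward prediction, and measure how quickly each group's activity decorrelates before interpreting any difference.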